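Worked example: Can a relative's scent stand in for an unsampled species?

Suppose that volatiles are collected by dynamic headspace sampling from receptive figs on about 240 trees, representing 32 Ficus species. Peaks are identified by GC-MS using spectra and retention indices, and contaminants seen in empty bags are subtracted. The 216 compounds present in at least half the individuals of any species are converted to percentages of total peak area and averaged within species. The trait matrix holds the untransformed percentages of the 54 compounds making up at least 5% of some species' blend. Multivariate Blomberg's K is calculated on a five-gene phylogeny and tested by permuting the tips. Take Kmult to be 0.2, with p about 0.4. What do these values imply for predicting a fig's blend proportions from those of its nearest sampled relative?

I'll follow the scent from the fig. Trapping and chromatography recover some compounds better than others, but a common method applies similar biases across species, and blanks remove the bag's contribution. Converting to percentages discards emission rate. The filters then drop minor compounds, and leaving the values untransformed lets the most variable major ones dominate K. Inherited patterns in trace compounds could therefore be missed, but these would barely alter the overall proportions I want to predict.

Averaging comes next, and I wonder whether noisy species means could depress K, especially between very close relatives. With seven or eight trees per species, the standard error is a little over a third of the variation between trees. That could lower K somewhat, but erasing a strong signal would probably need very variable species or extremely short branches, and nothing given indicates either.

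Finally, 0.2 is far below the Brownian expectation of 1, and about 40% of random tip arrangements score at least as high.

I read this as no support for using the nearest relative as a stand-in. Its proportions will probably predict no better than the average across sampled species, so I would sample the fig itself. Individual compounds or biosynthetic pathways could still be conserved.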